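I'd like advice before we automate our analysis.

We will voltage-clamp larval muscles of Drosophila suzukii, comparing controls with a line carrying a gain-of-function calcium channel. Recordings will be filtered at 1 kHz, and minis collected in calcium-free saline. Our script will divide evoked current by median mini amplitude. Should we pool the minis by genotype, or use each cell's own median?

The usual concern is nonlinear summation, but your voltage clamp takes care of that.

Both options treat a detected event as a single item, and composites taken for singles lead to undercounting. Sequencers meet this when one clone carries two unrelated DNA inserts, which assembly software makes look like parts of one.

If your mutant minis contain several vesicles, either median could be too large, concealing increased release. In hyperexcitable D. melanogaster, calcium removal or tetrodotoxin abolishes giant events, but even the median can stay high, probably through multivesicular release. Your species may do the same.

Check before fixing the script. Bring calcium down separately for each genotype until about 80% of stimuli fail, and collect around 100 successes per cell. The first evoked peak above the failures estimates quantal size. If minis agree with it, use each cell's own minis. If they exceed it, have the script divide by that cell's peak.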